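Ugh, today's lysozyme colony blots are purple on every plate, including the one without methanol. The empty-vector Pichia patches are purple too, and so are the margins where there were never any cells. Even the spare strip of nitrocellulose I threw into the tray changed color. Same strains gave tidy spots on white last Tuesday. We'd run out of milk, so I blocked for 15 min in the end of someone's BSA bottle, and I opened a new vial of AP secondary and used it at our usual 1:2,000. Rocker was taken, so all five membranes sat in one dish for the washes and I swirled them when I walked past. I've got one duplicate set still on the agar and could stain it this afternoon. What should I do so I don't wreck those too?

Leave the duplicates on the agar until you've tested the staining on blank strips. The purple spare strip points to reagent background, so there's no reason to blame your strains. My bet is the short block in doubtful BSA, made worse by stacked membranes that barely got washed. The new secondary could also be too strong.

1. Get nonfat dry milk (supermarket is fine) and make it up at 5% in fresh TBS with 0.05 to 0.1% Tween 20. Use clean trays and fresh substrate.
2. Put an untreated strip in substrate alone. If it turns purple within your usual development time, replace the substrate and its buffer.
3. Block three strips in milk for an hour. Incubate them separately in the new secondary at 1:2,000, 1:5,000 and 1:10,000 for an hour, wash well and develop. Dry a 1 µL dot of diluted primary onto each before blocking, so you can see that the secondary works. Allow about three hours.
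4. If 1:2,000 gives a dark dot on white, blocking or washing was the problem and you can keep that dilution. Otherwise, choose the one with a strong dot and clean background. If all are purple, borrow another secondary.
5. Once a strip is clean, rinse every trace of cells off one duplicate, block for an hour in milk and use your usual primary, followed by the chosen secondary dilution.
6. After each antibody, wash four times for five to ten minutes, with one membrane per dish and enough TBST for it to move freely. A slow orbital shaker works as well as a rocker.
7. Watch the development and stop in water while the empty-vector patches are still pale. If that membrane looks right, stain the rest.

If the afternoon runs out, rinse the duplicates and leave them in milk at 4 °C overnight. That keeps the induction time as planned and gives you a thorough block for tomorrow.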